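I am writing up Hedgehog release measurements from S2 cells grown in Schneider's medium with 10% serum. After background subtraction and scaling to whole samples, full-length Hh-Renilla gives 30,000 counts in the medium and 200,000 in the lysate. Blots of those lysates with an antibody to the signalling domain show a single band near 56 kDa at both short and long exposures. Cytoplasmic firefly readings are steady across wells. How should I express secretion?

Use the ordinary ratio of medium to lysate activity: 30,000/200,000 = 0.15. This ratio can mislead when S2 cells have too little cholesterol to process overexpressed Hedgehog, leaving precursor near 80 kDa to swell the lysate signal. Your lysates show only the 56 kDa processed form, so cleavage is already essentially complete. There is no reason to add cholesterol or correct for precursor. Keep your medium, calculate the ratio for each biological replicate, and report the mean and spread alongside the blot.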